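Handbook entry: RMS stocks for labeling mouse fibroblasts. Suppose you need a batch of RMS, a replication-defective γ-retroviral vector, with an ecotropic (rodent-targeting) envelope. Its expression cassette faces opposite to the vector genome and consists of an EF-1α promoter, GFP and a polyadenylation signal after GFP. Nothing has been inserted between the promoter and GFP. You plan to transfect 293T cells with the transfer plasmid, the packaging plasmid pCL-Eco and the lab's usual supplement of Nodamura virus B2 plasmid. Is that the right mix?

1. Keep the B2 plasmid in the mix. B2 suppresses RNA interference, and in RMS made in 293T cells it raises the titer of inverted cassettes across several promoters.

2. Note on the batch sheet that the promoter leads straight into GFP, because this decides the recipe. B2 lowers titer in the ecotropic Q vector when its inverted EF-1α cassette carries a termination insert. That insert is an intron just after the promoter, holding an antisense polyadenylation signal meant to stop the cassette's transcript early. Your construct has none. The ordinary signal after GFP only ends the complete message.

3. Transfect and harvest as usual. Inverted cassettes lose titer, probably because opposing transcripts pair into double-stranded RNA, and B2 is the only remedy this preparation has.

4. Do the routine titration on mouse cells, since ecotropic particles need the rodent receptor. Take a well under 25% GFP-positive, multiply its positive fraction by the cells seeded, and divide by the mL of supernatant added. Use that titer to dose the fibroblasts with the stock made with B2.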